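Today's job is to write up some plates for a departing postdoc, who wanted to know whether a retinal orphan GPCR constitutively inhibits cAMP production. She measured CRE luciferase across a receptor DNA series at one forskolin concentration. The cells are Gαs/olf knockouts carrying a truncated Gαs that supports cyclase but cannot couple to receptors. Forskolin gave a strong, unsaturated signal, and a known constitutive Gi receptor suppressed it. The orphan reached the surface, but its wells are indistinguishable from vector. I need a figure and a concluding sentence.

Can I take these flat wells at face value? I would hesitate if the receptor could also drive Gs, because stimulation can offset inhibition at a particular forskolin level and hide both. Here, though, the only Gαs present cannot receive a signal from any receptor. There is no receptor-driven Gs activity to cover up Gi, so I have no reason to order more forskolin conditions or pathway blockers.

I will do the standard calculation, which is orphan luminescence over the mean for forskolin-treated vector wells carrying equal total DNA. I will average within each transfection, then graph the independent repeats against dose with their uncertainty. The Gi control belongs on that graph because it demonstrates that suppression was measurable, and the surface data can go underneath.

My sentence will be, "No constitutive Gi-mediated inhibition was detected at the expression levels tested." It makes no claim about Gs, which these cells cannot report, or about what a ligand might do in the retina. I can finish this from the files she left.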